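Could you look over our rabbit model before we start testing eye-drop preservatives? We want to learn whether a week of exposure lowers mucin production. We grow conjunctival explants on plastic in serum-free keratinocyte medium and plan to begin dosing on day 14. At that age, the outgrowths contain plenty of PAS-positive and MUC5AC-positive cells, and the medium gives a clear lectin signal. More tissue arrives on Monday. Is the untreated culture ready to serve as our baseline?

All your evidence comes from day 14, and all of it could be mucin made while the tissue was still in the rabbit. Conjunctival outgrowths can stain and secrete after MUC5AC mRNA has become undetectable and full-size protein has almost gone. Your preservatives might have no production left to suppress.

1. On Monday, isolate some epithelium from each animal with dispase and freeze RNA and protein. This reference matters most, because much of the loss can happen within a week. Collect sister outgrowths on days 7 and 14, leaving out the explants.

2. Run MUC5AC RT-qPCR with rabbit primers and several reference genes confirmed stable between fresh and cultured cells. Calculate ΔCq as MUC5AC Cq minus mean reference Cq. With efficiencies near 100%, the fraction retained is 2^−(culture ΔCq − fresh ΔCq). A negative counts only if the references and fresh MUC5AC amplify.

3. Assay lysate and medium separately with enzyme-linked UEA-1 lectin, using equal collection periods and dividing by total cell protein. Follow each amount, since their ratio can look healthy while both fall. UEA-1 also binds other glycoproteins.

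4. Blot reduced lysates from a 3–8% Tris-acetate gel with an antibody validated for rabbit MUC5AC. Quantify the smear at roughly 500 kDa and above per microgram loaded. Bands at 100–200 kDa can outlast it.

5. Count round and elongated stained cells separately, adding CK13 and MUC1 as supporting evidence of possible squamous change.

Start dosing only if transcript is quantifiable, the smear is clear, and both hold up alongside storage and secretion from day 7 to day 14. Check against day 0 too. There are no validated cutoffs, so derive allowable declines from sister-culture scatter and minimum levels from pilot animals.

I would expect failure in your conditions, but that rests on limited human evidence. This time course will check it in rabbits, although it cannot distinguish goblet cell shutdown from overgrowth by other cells.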